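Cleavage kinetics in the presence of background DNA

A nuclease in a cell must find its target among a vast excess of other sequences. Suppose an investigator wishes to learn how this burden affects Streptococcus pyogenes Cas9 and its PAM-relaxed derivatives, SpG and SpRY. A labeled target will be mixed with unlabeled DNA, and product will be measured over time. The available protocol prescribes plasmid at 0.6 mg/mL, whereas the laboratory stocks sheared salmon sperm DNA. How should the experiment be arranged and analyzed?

The customary approach is to substitute one DNA for the other by mass, normalize each curve to its endpoint and compare rate constants. This discards the extent of reaction, which is where the competitors can differ most. At 0.6 mg/mL, either DNA slows the wild-type fast phase a few-fold, yet salmon DNA can also halt cleavage with only about a fifth of the target consumed. Its varied sequences and free ends may furnish additional binding sites. SpG and SpRY, which bind nonspecific DNA more tightly and promiscuously than wild-type, fare worse. They react slowly in plasmid and form no detectable product in salmon DNA.

The height of the wild-type plateau need not carry over between preparations, guides or buffers, so the work begins with a direct comparison. Assay every enzyme and guide without competitor, with plasmid and with the laboratory's own sheared DNA, holding the two DNAs at the same working mass. Withdraw samples at roughly 1 minute, 10 minutes and 2 hours, and express product as a fraction of all the target present.

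Where the competitors differ, or a curve fails to rise, a lower dose is worth attempting ahead of a longer incubation. Titrate each DNA independently, for instance at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and seek a concentration at which even the most inhibited enzyme gives measurable product.

Next, record detailed time courses lasting up to 2 hours and fit

fraction cleaved = A_fast[1 − exp(−k_fast·t)] + A_slow[1 − exp(−k_slow·t)].

The amplitudes must not be forced to sum to one, since their sum estimates the plateau. A single exponential suffices when the slow phase is poorly resolved. Tabulate competitor, concentration, amplitudes and rates together.

The investigator should therefore retain the prescribed dose only if the salmon DNA reproduces both the rate and the plateau obtained with plasmid, and should otherwise select its dose from its own titration.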